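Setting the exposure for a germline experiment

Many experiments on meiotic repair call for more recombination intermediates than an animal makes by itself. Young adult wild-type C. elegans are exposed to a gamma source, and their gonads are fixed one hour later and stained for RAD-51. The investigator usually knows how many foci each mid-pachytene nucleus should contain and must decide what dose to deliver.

Base the dose on measured focus counts. Expect about 12 foci at 10 Gy and 25 at 30 Gy, including endogenous foci. Within that range, dose in Gy ≈ (target foci − 5) / 0.7. Each gray adds only about 0.7 foci, a third of what standard yields of 2 to 2.3 breaks predict, so those yields give doses far too low. Avoid large overshoots, because 60 Gy or more also shifts foci along chromosomes. These values come from one laboratory and results elsewhere are mixed, so check them with a pilot bracketing your estimate.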